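When does finding nothing mean that nothing is there? An antibody kit built for the human hormone gastrin can show no rise in mice whose gastrin is known to be high. Possibly it recognises the mouse hormone poorly, though low sensitivity or serum background could also be responsible. Either way, success on one version of a target cannot vouch for negatives on another.

**Exercise**

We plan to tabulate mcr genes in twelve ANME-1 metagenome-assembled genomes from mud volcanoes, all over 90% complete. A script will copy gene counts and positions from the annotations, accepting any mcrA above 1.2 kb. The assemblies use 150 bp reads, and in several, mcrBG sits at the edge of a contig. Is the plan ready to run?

**Solution**

The script trusts the silence of a tool that works best on whole genes. A target presented in another shape can go unrecorded, lowering the count. The gene caller corresponds to the kit, and a gene cut by a contig edge to the mouse sample. Here the reason for failure is known: callers can skip such remnants. The table could therefore show a single mcrA, detached from its operon, in a genome with two.

The plan needs an addition, because a lone ANME-1 mcrA of about 1.4 kb may be a second, truncated copy, with the operon copy left uncalled beside mcrBG. Wherever one appears, confirm that it has sequence on both sides, and inspect that sequence for XerC/XerD-type integrases. Translate the DNA beyond mcrG in six frames and compare it with full-length McrA. A fragment covering the same reference positions as the short gene, among different neighbours, indicates two loci. Where too little DNA remains to search, enter "unresolved".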